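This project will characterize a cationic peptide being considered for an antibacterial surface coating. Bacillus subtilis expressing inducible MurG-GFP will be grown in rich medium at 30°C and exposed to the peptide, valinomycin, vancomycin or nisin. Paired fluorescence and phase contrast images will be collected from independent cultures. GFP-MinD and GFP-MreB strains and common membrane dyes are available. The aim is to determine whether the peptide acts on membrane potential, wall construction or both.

The primary imaging outcome will be the signal outside large MurG foci. Large foci themselves will not determine classification, since they follow both lipid II binding and the clustering of fluid domains by depolarization.

Blinded scorers will record large foci, small foci and cytosolic fluorescence independently. Among cells with large foci, retained small foci will be classed as valinomycin-like, absent small foci as vancomycin-like, and cytosolic displacement as nisin-like. These categories are provisional, each resting on one drug, and will be used only if our references reproduce them. DiIC12 staining will check for corresponding domain clustering.

Eligible cultures will be treated near OD600 0.3 at nonlytic doses reducing growth by 50–70%. Valinomycin titration will begin near 10 µg/mL with 300 mM KCl and a matched control. Phase-light cells will be excluded. The 10- and 30-minute images will be analyzed separately because small foci decline under valinomycin.

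We will conclude depolarization only when DiSC3(5) and GFP-MinD agree, and wall synthesis arrest only when unclustered, membrane-bound GFP-MreB overlaps completely across 30 seconds.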